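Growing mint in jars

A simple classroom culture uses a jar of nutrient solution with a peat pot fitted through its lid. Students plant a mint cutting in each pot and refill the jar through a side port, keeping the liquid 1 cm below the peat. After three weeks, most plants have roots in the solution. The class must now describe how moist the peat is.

The usual approach treats unwatered peat as dry, which overlooks water climbing between roots. As few as three roots stuck together can wick enough to maintain over 70% water by volume. A pot that dried in its first week may now be soaked, while its unconnected neighbour stays dry.

Look through each jar before raising the lid, since lifting creates bundles. Count pots with bundles, separate roots and no connection. Oven-dry samples of each kind and report them separately, dividing grams lost by pot volume in cm³ and multiplying by 100. Evidence across crops is thin, so rely on these measurements.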